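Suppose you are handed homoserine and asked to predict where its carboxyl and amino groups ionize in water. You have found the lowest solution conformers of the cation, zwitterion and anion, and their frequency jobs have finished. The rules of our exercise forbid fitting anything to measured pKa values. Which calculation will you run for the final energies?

Use D-PCM with explicit escaped-charge compensation. In Gaussian 09, that means `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, followed in the PCM section by `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Stay with M06-2X/6-311++G**, and compute your water and hydronium reference identically. Why choose the older model? Electrons leak out of the cavity, and models handle that differently. Your usual IEF-PCM can land two pKa units high with these radii. For unfitted amino acid values, switching buys you roughly half a unit to one unit of accuracy. Forget the compensation, and you give that back.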